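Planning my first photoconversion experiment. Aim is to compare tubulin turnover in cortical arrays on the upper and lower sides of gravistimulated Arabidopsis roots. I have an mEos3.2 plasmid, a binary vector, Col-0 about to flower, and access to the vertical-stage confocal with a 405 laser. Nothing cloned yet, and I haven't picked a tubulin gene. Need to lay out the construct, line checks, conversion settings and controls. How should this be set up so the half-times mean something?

I'd build UBQ10-driven mEos3.2-TUA5, tagged at the N-terminus through a short flexible linker. TUA5 fusions label roots, whereas beta-tubulin fusions can stay diffuse there. Cut back your first bolts and sow backups while you clone.

Screen about 20 T1 plants for root filaments, then keep three dim, single-locus lines with normal growth and bending and no twisting.

- Let seedlings settle upright in agar chambers for an hour, then rotate 90 degrees. Measure both flanks of the elongation zone at a fixed time, say 30 minutes, alternating which goes first.
- Convert a cortical patch 3 to 5 µm wide, starting at 1 to 5% 405 nm power and using the lowest effective dose.
- Image at 561 nm every 3 to 5 seconds for five minutes, extending if there is no plateau. Minimise 488 nm exposure.
- Track the patch as the cell grows, subtract neighbouring cytoplasmic red signal, and fit the decay after the first few seconds, when free dimers disperse.
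- Measure bleaching in fixed roots, confirm that 10 to 20 µM taxol slows decay, and check that converted roots still bend.

Start with ten roots per condition and analyse paired differences, treating each root as one replicate. Include both flanks of unrotated roots at matched depths, because they show how much asymmetry the method alone produces.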